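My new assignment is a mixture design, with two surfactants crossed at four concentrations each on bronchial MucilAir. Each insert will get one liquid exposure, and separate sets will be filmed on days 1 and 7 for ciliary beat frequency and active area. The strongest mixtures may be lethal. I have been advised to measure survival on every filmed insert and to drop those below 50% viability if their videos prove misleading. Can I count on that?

I can count on the survival measurements to identify badly damaged tissue, which the video numbers cannot reliably do. After surfactant exposure, largely dead MucilAir can retain a large active area or even beat faster, so an area threshold won't protect me. The 50% rule is only the first thing to try, since it has not been validated and could throw away real beating.

What matters most, then, is that every video has health data from the same insert. On each filming day I will sample medium for lactate dehydrogenase (LDH), film, wash, measure transepithelial resistance, run resazurin and fix for histology. Percent viability will be 100 times the insert's blank-corrected resazurin signal divided by the mean blank-corrected signal of that day's vehicle controls.

I need to read those assays together. Resistance can drop below 200 Ω·cm² in living cultures and recover within a week, so I won't call an insert dead on that alone. A viable insert with little active area stays in, because that is the ciliary impairment I am looking for.

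Before any fitting, I will plot frequency and area against viability, one point per insert, and watch the videos of low-viability inserts that clear my area threshold. Where attached cilia are beating, I will report survivors in damaged tissue and film more fields if the insert is still available. Where I see debris, drift or floating cells, I will exclude the readings.

If I find such false readings, I will try removing inserts from both fits when viability is under 50% and LDH or histology confirms damage. Then I will refit with cutoffs of 30% and 70%, and with every insert. If the fits agree, I will report their shared conclusion, and if they differ, I will show how the cutoff changes it. If too few doses remain to fit, I will give the highest dose without an effect and the lowest with one.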